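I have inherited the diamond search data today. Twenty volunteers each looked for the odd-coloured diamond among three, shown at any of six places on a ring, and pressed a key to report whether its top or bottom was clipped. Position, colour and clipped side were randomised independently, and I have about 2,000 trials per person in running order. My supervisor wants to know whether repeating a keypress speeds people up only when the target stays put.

My first thought is to sort trials by what happened immediately before. But priming can look wholly local one trial back while responses from two or more trials back help at other positions. Even a precise zero in that first table wouldn't answer her, so I need several lags.

I'll code lags k = 1 to 8 before dropping any trials, so the counting stays true. R_k will be +0.5 when the response matches the one k trials ago and −0.5 otherwise, with C_k doing the same for colour. P_k will say whether the current target's place then held a target, a distractor or nothing, and d_k will be the distance between the targets.

Next comes one mixed regression of reaction time on R_k, P_k, their interaction and C_k, with all lags entered together and effects varying by volunteer. I'll plot the switch-minus-repeat benefit by lag and position category, with confidence intervals.

The deciding tests are the different-position benefit at lag one, its average over lags two to five (a window I'm fixing now), and their difference. I can only report strict specificity if both estimates exclude a meaningful benefit, which I'll also define beforehand.

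Transfer might fade with distance, too. I'll replace the response terms with H = Σ R_k × λ^(k−1) × g(d_k), where retention λ lies between zero and one. The candidates are g = 1 everywhere, g = 1 at zero distance and 0 elsewhere, and g = exp(−d/σ). I'll estimate λ and σ by maximum likelihood per person and compare AIC.

Finally, I'll score held-out blocks, where the advantage over a no-history model might halve, and overlay predicted and observed lag profiles, since even the winner could mistime the transfer. Evidence for delayed transfer is thin, and this regression simplifies evidence-accumulation models, so my own intervals must carry the conclusion.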